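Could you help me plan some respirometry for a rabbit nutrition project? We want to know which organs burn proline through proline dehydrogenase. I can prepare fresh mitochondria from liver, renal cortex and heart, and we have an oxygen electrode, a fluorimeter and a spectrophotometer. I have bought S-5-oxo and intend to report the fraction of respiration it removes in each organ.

Your oxygen signal arises when proline dehydrogenase (ProDH) passes electrons from proline to ubiquinone, and onward through complexes III and IV. An inhibitor reveals that flow only where it actually blocks the enzyme. In mice, 10 mM S-5-oxo suppresses proline respiration in liver mitochondria yet essentially spares kidney, while tetrahydro-2-furoic acid (THFA) suppresses both. Your design could therefore score an active organ as negative. This knowledge rests on one laboratory's mouse work, so validate each rabbit tissue as follows.

1. Measure respiration on 5 mM proline plus 2 mM ADP. Exclude glutamate and malate, which mask the response, and succinate, which acts synergistically with proline.

2. Make THFA your primary inhibitor, titrating through 2, 5 and 10 mM. The two compete, so never vary proline. Run S-5-oxo separately at the same doses, ideally with mouse liver mitochondria as its positive control.

3. Verify inhibition of the enzyme itself, with vehicle or equal doses of each compound. Incubate 0.25 mg mitochondria, 10 µg alamethicin, 1 µM cytochrome c and 10 mM proline in 50 mM phosphate, pH 7.4, at 25 °C for 30 minutes.

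4. Add 0.5 volume of 10% trichloroacetic acid and 0.1 volume of fresh 0.1 M 2-aminobenzaldehyde in 40% ethanol. Wait 30 minutes and read at 440 nm against a blank lacking proline. Product in the final mixture, in mM, is absorbance / (2.58 × path length in cm).

5. Follow membrane potential in the fluorimeter. Polarization supported by ProDH should withstand rotenone and atpenin A5, collapse with myxothiazol and respond to THFA.

Count an organ that passes these checks as using ProDH even if S-5-oxo does nothing there. Interpret heart cautiously, since its activity is low in mice and your signal may also be small.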